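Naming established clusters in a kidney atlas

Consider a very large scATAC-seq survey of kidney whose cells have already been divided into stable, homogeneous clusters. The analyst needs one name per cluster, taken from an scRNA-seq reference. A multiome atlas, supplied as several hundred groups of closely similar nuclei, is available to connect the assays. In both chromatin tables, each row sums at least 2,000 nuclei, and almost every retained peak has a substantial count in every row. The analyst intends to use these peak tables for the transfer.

The plan is sound. Input choice needs more thought when labels are passed through a multiome to individual cells. Most peaks are then undetected in each profile, and gene activity scores can give lower error, probably because summing over genes suppresses enough noise to repay the loss of distal enhancers.

Here, both the training rows and the rows to be named are sums over thousands of nuclei. Their peaks are already well measured. There is little sparsity left for gene totals to remedy, and distal sites may help distinguish neighbouring tubule segments.

Proceed with a common peak set and the same normalization in both tables. Train a partial least squares model on reference RNA, with types coded as +1 and −1, and use it to give each multiome group continuous, rescaled scores. Train a second model to predict those scores from the groups' peaks, choosing the number of components by cross-validation. Apply it to the survey clusters, rescale, and give each the name with the highest score.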